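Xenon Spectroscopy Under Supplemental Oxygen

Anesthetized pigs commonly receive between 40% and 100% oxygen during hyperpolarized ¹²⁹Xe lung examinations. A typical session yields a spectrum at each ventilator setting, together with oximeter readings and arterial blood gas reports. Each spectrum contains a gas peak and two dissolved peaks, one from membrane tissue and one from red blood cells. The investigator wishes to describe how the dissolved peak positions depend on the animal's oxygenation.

Use arterial oxygen pressure as the explanatory variable, and calibrate within the species. Saturation is nearly constant over this range, yet the porcine red cell shift appears to decline by about 2 ppm, opposite in direction to the human oxygen response. The membrane resonance is essentially stationary. For healthy pigs at 3 T, start from 208.8 ppm at 180 mmHg and subtract 0.01 ppm per additional mmHg, up to about 390 mmHg. This rule rests on sparse evidence, so verify it by regressing measured shifts on pressures that include intermediate levels.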